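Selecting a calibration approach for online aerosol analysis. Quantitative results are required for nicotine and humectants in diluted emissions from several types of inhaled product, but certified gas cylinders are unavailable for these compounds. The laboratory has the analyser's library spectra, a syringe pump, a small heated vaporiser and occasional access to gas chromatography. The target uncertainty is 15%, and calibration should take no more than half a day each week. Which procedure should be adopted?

Use the syringe pump and vaporiser to generate standards each week, and verify them occasionally by gas chromatography. Library spectra are useful for identification, but cannot account for losses in your inlet.

Prepare solutions by weight in a solvent that does not interfere on your analyser, and inject into a measured carrier flow. For example, 10 mg/mL at 5 µL/min into 5 L/min gives 10 mg/m³. Start with the vaporiser near 200 °C and lines at 160 to 180 °C, if their ratings allow. Glycerol is the hardest compound, as it condenses on cool fittings and decomposes if overheated.

Run a solvent blank and four levels through the complete sampling line, waiting for each plateau, then repeat the middle level. Mixed standards should keep this to about three hours, once you have checked each compound alone for interference. Use a small syringe to limit pulsing, and verify delivery by weighing.

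Check one level on each measurement day and recalibrate if it moves more than 10%. Initially and then quarterly, compare real emissions from each product type with pad and sorbent samples analysed by chromatography. A 15% uncertainty is realistic provided the inlet evaporates the droplets fully. If glycerol will not stabilise, calibrate it against those parallel samples instead.

If you test heated tobacco, check ten consecutive sticks initially, since its deposits in lines and filters may retain nicotine even when cigarettes read steadily. If nicotine progressively falls or lags the volatile gases, use only the first sticks on a clean path, before that drift begins.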